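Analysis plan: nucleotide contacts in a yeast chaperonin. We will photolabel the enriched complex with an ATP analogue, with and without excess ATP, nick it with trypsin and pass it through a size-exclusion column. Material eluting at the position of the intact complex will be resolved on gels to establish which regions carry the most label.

Each band's signal will reflect both how much label the fragment acquired and how much of that fragment stayed with the complex. On sucrose gradients, the nicked rabbit muscle calcium channel RyR1 sediments normally while leaving most of one heavily labeled fragment behind. Our chaperonin might likewise lose a piece without eluting later, and we would undercount that region. We will therefore save some column input and every fraction, then compare proportional loads. Any band suppressed by excess ATP will be identified, and each chaperonin fragment will be quantified wherever it elutes.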